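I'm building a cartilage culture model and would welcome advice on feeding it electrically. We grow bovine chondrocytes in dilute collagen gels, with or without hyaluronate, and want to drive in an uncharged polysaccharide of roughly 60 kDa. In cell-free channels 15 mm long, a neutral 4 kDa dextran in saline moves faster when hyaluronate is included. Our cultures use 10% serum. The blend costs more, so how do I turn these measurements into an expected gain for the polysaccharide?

You will need to measure that gain with a tracer as large as your cargo. It is natural to expect any slowing by the network to divide out, but two dilute gels can respond to size in opposite directions. Crosslinked gelatin can carry large dextran at about half the speed of small dextran, whereas adding polyacrylate can make the large one about half again as fast as the small one. That shifts a comparison roughly threefold. The evidence is limited and labs do not all agree, so find out whether collagen and hyaluronate behave this way before borrowing any factor.

First, choose neutral dextrans of 4, 10 and about 60 to 70 kDa. Prepare at least three channels of each gel per size, and equilibrate them in your culture medium, as saline may overstate mobility.

Second, read the resistance R of each gel. For current I, your field is E = IR/(0.015 m). Hyaluronate may lower R, so do not assume that the gels share a field. If R creeps upward in a long experiment, consider whether hyaluronate is leaching out.

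Third, film each front under current and then for an equally long rest, which estimates diffusion. Subtract the resting speed from the driven speed and divide by E to get apparent mobility.

Fourth, draw a mobility-versus-size curve for each gel, accepting either a rise or a fall. Should the biggest dextran lead, verify that its label has not left it charged, without dismissing the result in advance.

Finally, divide large-dextran mobility by small-dextran mobility within each gel and call this S. Your gain is the 4 kDa gain in culture medium multiplied by S_blend/S_collagen. Unless the two S values match within error, list the gains by size and base your purchase on the cargo-sized one. If either curve slopes, present its values as dextran transport rather than liquid speed.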